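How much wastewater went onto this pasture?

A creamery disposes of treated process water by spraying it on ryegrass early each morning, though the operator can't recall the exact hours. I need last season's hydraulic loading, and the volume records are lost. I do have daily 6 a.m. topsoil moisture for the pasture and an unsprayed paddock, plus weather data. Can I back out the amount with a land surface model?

Yes, but solve it separately for several believable spray schedules, such as 1–3, 3–5, and 4–8 a.m., and report the spread.

Don't substitute a uniform rate because the hours are missing. A model fed continuously can sit drier overall than one given the same water in bursts, possibly because more evaporates, so this involves more than when your probe reads. A gap of 0.01 cm³/cm³ can alter the loading by 20% or more. You could end up about 50% high with a convincing weekly pattern.

Use the paddock to check model offsets, but don't rescale the pasture data to an unsprayed simulation. For each schedule, draw about 100 loadings per 20-day window, avoiding a range skewed high. Calculate weights as exp(−Σ(observed − simulated)²/(2σ²)), σ being the observation error standard deviation. Normalize them, deduct precipitation from the weighted mean input, and resample states for the following window.

Not everyone finds this effect. Check yours by simulating a known morning loading and retrieving it with matched and uniform schedules. Judge by seasonal totals, since correlation hides the bias.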